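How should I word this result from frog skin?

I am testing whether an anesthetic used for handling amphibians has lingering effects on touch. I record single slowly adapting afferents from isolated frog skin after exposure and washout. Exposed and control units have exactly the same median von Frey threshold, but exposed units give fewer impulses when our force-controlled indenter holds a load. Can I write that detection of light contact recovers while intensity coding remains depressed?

Best answer: Matching medians often arise because filaments sort thresholds into a few wide bins. A unit gets the value of the first filament strong enough to excite it, and successive filaments commonly differ by a factor of 1.5 to 2.5. With hairs of 0.7 and 1.6 mN, a threshold could go from 0.8 to 1.5 mN without changing its score. Variation in your hand blurs things further. Your missing impulses could therefore come from a threshold that has not recovered.

You can find out with your indenter. Put it on each unit's most responsive spot and, under force feedback, increase the load smoothly. A general starting point is 0 to 100 mN in 10 seconds, but sensitive frog units may fire almost immediately, in which case you need a smaller range and slower rise. Settle this in pilots, then use one rate and one tip throughout.

Threshold is the transducer reading at the first evoked impulse. With a linear rise from zero, you can check it as rate × (latency − conduction delay). Score units that never fire as above your maximum. Collect firing rates in separate 10-second holds spanning weak to strong loads.

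For each afferent class, give the threshold difference with a confidence interval. Say "recovered" only if that interval rules out a shift that would matter. See whether fewer exposed units answer the lightest holds, as a higher threshold predicts. Then subtract each unit's threshold from the applied loads and redraw the firing curves. Overlap points to a threshold shift, while a flatter exposed curve points to reduced gain.

The case for ramps being more sensitive is indirect, so try both tools on the same units. Keep those datasets apart, because contact area and loading speed differ. Be wary of extending slow ramps to rapidly adapting units, which depend on velocity.

For now, write: "Evoked firing was reduced. Filaments detected no threshold difference, but recovery of threshold remains unresolved."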